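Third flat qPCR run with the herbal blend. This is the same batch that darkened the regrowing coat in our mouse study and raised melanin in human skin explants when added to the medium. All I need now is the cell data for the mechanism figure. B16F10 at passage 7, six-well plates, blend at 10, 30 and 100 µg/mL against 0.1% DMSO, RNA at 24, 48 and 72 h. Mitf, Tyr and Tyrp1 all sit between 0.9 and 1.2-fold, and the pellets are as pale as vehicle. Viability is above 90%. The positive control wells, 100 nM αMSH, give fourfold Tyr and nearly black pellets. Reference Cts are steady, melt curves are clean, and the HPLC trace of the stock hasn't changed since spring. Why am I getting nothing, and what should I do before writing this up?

My best bet is that the blend needs a signal missing from your dish. Mouse skin and explants both contain keratinocytes and fibroblasts, which drive pigmentation through signals such as endothelin-1, SCF, αMSH and prostaglandin E2. A blend that amplifies one can look inactive alone, while your positive control works because it supplies its own signal. I wouldn't repeat the run unchanged.

The quickest test is αMSH priming, though it won't rescue every blend. Titrate αMSH from 0.02 to 20 nM and take the highest dose that leaves transcripts and melanin at baseline, perhaps 0.2 nM. Full stimulation could mask the effect. Run vehicle and your three doses with and without it, added together, and read RNA and melanin at 72 hours. Compare primed blend with priming alone, and test the interaction by two-way ANOVA on ΔCt. If it works only with priming, call it a potentiator.

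Otherwise, try conditioned medium. Treat keratinocytes (primary if possible, otherwise HaCaT) with 30 and 100 µg/mL for 24 to 48 hours, spin the medium and apply it 1:1 with fresh medium to your pigment cells. Compare it with medium from vehicle-treated keratinocytes, blend incubated without cells, and vehicle-conditioned medium with blend added afterwards. Read transcripts at 6 and 24 hours and melanin at 72. Add a fibroblast arm if you can, and a direct co-culture at about five keratinocytes per pigment cell, with mouse-specific primers, to catch effects that need contact.

The next possibility is that B16F10 lacks the relevant response, since αMSH only validates the MC1R and cAMP route. Include primary human melanocytes, treated both directly and with conditioned medium for five to seven days. If direct treatment works, use them for the figure.

Less likely, skin cells convert a component into its active form, which would also give a positive conditioned medium result. Look for induced EDN1, KITLG, POMC or PTGS2 in the keratinocytes, then block the candidate pathway. Loss of the effect supports signalling, while new HPLC peaks in the medium would make a metabolite worth chasing.

If everything stays flat, go back to the tissue, where leftover blocks may save you an experiment. SOX10, Ki67, TYR and Fontana-Masson staining will help separate more melanocytes from more synthesis or more pigment transfer, and the mouse sections will show whether hair cycle timing contributed.

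Keep the B16 data in the paper as showing no induction by the blend alone, and only call the mechanism potentiation or paracrine once you've shown it.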